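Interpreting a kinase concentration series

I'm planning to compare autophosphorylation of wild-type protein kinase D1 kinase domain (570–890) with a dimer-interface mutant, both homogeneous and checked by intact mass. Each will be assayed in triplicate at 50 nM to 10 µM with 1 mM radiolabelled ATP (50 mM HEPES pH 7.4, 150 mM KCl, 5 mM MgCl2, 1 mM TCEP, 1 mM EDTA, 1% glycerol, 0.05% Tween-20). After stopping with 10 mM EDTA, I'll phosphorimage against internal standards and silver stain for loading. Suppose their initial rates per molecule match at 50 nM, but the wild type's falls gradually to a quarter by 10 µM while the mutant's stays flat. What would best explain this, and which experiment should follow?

The mutant's constant per-molecule rate indicates autophosphorylation in cis, since a trans reaction would accelerate with concentration until saturated. ATP depletion cannot explain the wild type's decline, because one phosphate per molecule at 10 µM consumes only 1% of the ATP, and the mutant shares those conditions.

The best explanation is that monomers autophosphorylate in cis and dimerisation inhibits them. If dimers are inactive, 25% monomer at 10 µM implies a dissociation constant of roughly 2 µM. Next, measure both proteins' oligomeric states across this range in matching buffer, by analytical ultracentrifugation or SEC-MALS. The wild type's rate should track its monomer fraction, while the mutant should remain monomeric.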